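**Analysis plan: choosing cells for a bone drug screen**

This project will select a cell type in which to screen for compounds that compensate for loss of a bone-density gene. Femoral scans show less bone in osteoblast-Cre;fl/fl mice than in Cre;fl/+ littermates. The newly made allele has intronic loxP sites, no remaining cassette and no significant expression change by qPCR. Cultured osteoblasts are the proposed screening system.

Cell selection will wait until osteoblast protein and bone volume are measured in Cre-negative fl/fl mice, alongside age-matched wild types and both existing groups. Despite its design and qPCR result, the allele could be nearly null everywhere, so the scans might reflect a kidney or hormonal defect.

If Cre-negative homozygotes are normal on both measures, we will proceed with osteoblasts after reporter mapping. If they are intermediate, only the further loss with Cre will count toward that choice. If they equal the conditional mutants, screening will await localization by a better allele or tissue-specific rescue.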